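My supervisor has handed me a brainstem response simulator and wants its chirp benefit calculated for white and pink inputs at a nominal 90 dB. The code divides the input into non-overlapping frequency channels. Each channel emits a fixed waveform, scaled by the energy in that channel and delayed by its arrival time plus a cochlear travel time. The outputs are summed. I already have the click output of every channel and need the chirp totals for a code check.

Can I simply shift what I have? In real ears at this level, I could not. Low frequencies also reach the base, and a chirp probably puts that drive out of step with the local one, shrinking basal responses, most of all for pink stimuli. These channels do not overlap, though, so none receives off-frequency drive, and an energy-matched chirp changes only their timing. I will shift each click output by the chirp's delay for that channel, sum them, and calculate 100 × (chirp − click)/click for each spectrum.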